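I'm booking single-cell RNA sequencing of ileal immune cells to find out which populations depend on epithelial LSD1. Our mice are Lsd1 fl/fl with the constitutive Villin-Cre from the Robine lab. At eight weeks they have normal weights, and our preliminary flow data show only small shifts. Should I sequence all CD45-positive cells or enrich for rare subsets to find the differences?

Postpone that choice until you know how much LSD1 remains. Your line generally leaves about 10-40% of the epithelium untouched. Digestion pools immune cells from beneath normal and mutant patches, and secretions from the normal ones may dampen the response further. Enrichment cannot undo either problem. Normal weights are a clue, because fully deleted mice gain poorly and usually develop diarrhea.

First, bring in JAX 021504 and cross to your floxed stock for two generations to obtain knockouts and Cre-negative fl/fl littermates.

Second, before breeding sequencing numbers, stain LSD1 along rolled duodenum, jejunum, ileum and colon from several knockouts. Require positive stroma. The ratio of positive crypts to scored crypts should approach zero in every segment and mouse. Otherwise, change drivers.

Third, weigh from two weeks, rerun your flow panel, and choose the sort from that result. Save tissue from each sequenced animal for recounting, treating lysozyme-positive crypts as likely escapers.

Not every lab sees the same pattern, and masking remains unproven, so compare staining and flow between your old and new lines.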